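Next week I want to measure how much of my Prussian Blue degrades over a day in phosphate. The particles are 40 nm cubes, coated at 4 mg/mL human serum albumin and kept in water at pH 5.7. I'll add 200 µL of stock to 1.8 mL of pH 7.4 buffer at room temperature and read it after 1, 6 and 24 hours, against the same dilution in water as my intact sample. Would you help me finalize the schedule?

Add a reading immediately after the stock goes into the buffer, and use it in place of your water sample. Within seconds in that phosphate, your peak will shift to about 685 nm and drop by roughly a fifth. The cause is a reversible acid-base equilibrium, but your present design would book the drop as first-hour degradation.

Have the spectrophotometer ready at 690 nm, add the 200 µL, invert, and read. Keep the pH at 7.4. Divide your 1, 6 and 24 hour values by that initial buffer value and multiply by 100.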